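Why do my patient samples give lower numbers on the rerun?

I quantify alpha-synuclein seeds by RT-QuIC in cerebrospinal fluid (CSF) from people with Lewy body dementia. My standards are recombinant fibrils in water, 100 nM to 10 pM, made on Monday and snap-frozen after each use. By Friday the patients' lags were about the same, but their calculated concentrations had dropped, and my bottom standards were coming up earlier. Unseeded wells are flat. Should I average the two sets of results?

Don't average them, because your standards have probably become more active. Freezing and thawing fibrils in water can cut lag times after just one round, with further gains after several, and the bottom of the series moves most. Fragmentation might explain it, but that is unproven. The seeds' own thioflavin T signal won't settle it, as it can fall while activity rises.

With lag = a − b × log10(concentration), a sample lagging an extra Δt behind the standards reads at 10^(−Δt/b) of its true value. Your slope has probably changed too, so subtracting a constant won't help.

Rerun with a single-use aliquot of concentrated stock, freshly diluted into seed-negative CSF, in which thawing makes no obvious difference. The freezing evidence is from one lab, so confirm it by plating both diluents' series together after zero, one and five cycles.

Monday's numbers are doubtful too, since CSF can either boost or block seeding relative to water. Put the same spike into water and several negative donors' CSF. Donors can differ by hours, so present comparisons between patients as estimates.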